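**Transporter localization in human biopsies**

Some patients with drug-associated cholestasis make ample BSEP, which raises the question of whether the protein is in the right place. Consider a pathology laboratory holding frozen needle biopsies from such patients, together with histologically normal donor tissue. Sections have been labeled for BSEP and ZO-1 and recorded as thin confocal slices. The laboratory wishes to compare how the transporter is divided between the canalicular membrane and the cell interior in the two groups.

The usual first attempt is to outline each canaliculus and report the share of BSEP inside it. This tends to understate differences, as does dividing central by cytoplasmic intensity. A half-micrometer slice can traverse packed microvilli or an open channel, so even a healthy canaliculus may have a dark core.

The better readout is BSEP at the tight junctions, with the core omitted. Lay 8 µm profiles squarely across straight, unbranched canaliculi. With the BSEP channel hidden, select those whose two ZO-1 peaks agree within 15% and whose valley drops below 20% of the lower peak. Then compute

**R = M/(N + F).**

Here M is BSEP in 0.5 µm windows centered on the peaks, N is BSEP in the 0.5 µm immediately beyond them, and F is BSEP in deeper 1 µm cytoplasmic windows. Each term combines both sides. R decreases with retrieval, and patients are the replicates.

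The optical explanation remains a hypothesis, and human tissue requires its own validation. Adjust acceptable peak spacing to the specimens, locate the cytoplasmic plateau with longer profiles, and establish that donors agree and known retrieval reduces R.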